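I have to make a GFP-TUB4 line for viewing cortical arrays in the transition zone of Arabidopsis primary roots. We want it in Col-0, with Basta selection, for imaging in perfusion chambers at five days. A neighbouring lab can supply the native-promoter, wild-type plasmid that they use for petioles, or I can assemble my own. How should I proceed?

Borrowing would mean trusting a label outside the tissue where it has proved itself. With a protein that has to polymerise, getting it expressed is only half the job, since another cell type may leave most of it unassembled.

Petioles and roots fall on opposite sides of just such a divide. Wild-type GFP-TUB4 enters microtubules above ground but remains cytosolic in roots, in line after line. I'd spend months raising green roots with no readable arrays.

I'll take their plasmid as a template and introduce T166A, counting from tubulin's start methionine. Alanine there strongly improves root incorporation, probably because it can't be phosphorylated. The native promoter stays, since those lines are reported to grow normally. I'll screen about ten independent T166A lines directly in the transition zone, and keep ones that combine distinct filaments and a dim cytosol with root growth like untransformed Col-0.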